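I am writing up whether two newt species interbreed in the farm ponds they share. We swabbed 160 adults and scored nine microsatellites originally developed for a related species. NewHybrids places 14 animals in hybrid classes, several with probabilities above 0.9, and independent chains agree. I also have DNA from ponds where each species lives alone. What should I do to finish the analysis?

Test whether those hybrids exist. With so few microsatellites, chance sharing of allele lengths can make NewHybrids mislabel roughly a tenth of pure animals, even confidently. That figure is thinly supported, so measure yours. Simulate pure newts from your single-species ponds, analyze them with identical settings, and multiply the fraction called hybrids by 160. Your 14 must exceed that expectation and its uncertainty. Check that the same animals are flagged by Structure at K = 2, in subsets, and with and without references. Report them as putative until confirmed, ideally with thousands of SNPs.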